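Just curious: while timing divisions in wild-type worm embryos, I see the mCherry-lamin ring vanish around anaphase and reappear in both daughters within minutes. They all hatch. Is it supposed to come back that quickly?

Yes, that's normal. In early C. elegans embryos, the lamina stays around unusually late into mitosis, disperses around the transition from metaphase to anaphase, and starts rebuilding within a few minutes. Early cell cycles take only about 15 to 20 minutes, so reassembly has to be fast.

What you're watching goes like this:

1. As the cell enters mitosis, kinases including PLK-1 phosphorylate the lamin, LMN-1, and loosen the network. The envelope becomes leaky while a rim is still visible.
2. Around anaphase, the remaining lamin spreads through the cytoplasm, so the ring vanishes although the protein is still there.
3. In telophase, phosphatases reverse those modifications, and membranes and nuclear pores assemble around each set of chromosomes.
4. Lamin is imported into the daughter nuclei and polymerizes again, with the rings becoming clearer as the nuclei grow.

Because the daughters reuse the same, already fluorescent protein, there is no wait for translation or mCherry maturation. The fact that all your embryos hatch is also good evidence that they tolerate both the tag and your imaging, so you can carry on as you are.

For your timings, use anaphase onset or the start of furrowing as the reference point if you have a histone marker or DIC channel. Lamin fades and returns gradually, so the frame where you call it gone or back depends on exposure and contrast. An image every 10 to 20 seconds is usually plenty, and it pays to hold the stage temperature steady, since a couple of degrees noticeably changes division times.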